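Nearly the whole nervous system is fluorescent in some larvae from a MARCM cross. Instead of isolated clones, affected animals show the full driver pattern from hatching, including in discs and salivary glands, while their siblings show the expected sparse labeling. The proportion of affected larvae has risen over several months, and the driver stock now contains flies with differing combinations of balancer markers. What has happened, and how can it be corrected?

The affected larvae almost certainly lack tub-GAL80, because your driver stock is no longer uniform for that chromosome. Without the repressor, GAL4 is active throughout its pattern from embryogenesis. Leaky FLP would give patches instead.

The mixed balancers point to stray flies or a nonvirgin female introducing a chromosome without GAL80, which has spread because its carriers are healthier. Once unbalanced, GAL80 can also recombine away from the FRT. An inactivated transgene would look similar, but wouldn't explain the markers.

The quickest fix is a clean backup or a replacement stock, tested before use. If neither is available, rederive it:

1. Cross 10 to 20 single males with the expected markers to virgins from an appropriate balancer stock. If the driver stock carries both GAL4 and UAS-GFP, reject any broadly fluorescent flies first. Finding them also confirms where the fault lies.

2. Mate each male to virgins carrying the matching plain FRT as well, and heat shock some of the first-instar progeny for an hour at 37°C. Score daughters if hs-FLP or any other component is on the X.

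3. Keep lines that give sparse clones on a dark background, which shows that GAL80, FRT, FLP, driver and reporter all work. Judge this in discs, since central brain neuroblasts can switch off GAL80 without recombination. Darkness alone could mean a lost driver. A male with GAL80 over a balancer will also give fully green offspring, but these should all carry that balancer.

4. Establish stocks from the good lines using virgins, retest them, and discard the old bottles. If none pass, rebuild from a fresh FRT tub-GAL80 stock.

Use a balancer you can score in larvae, such as TM6B with Tubby on the third chromosome, keep two separate copies, and check markers and fluorescence every few generations.

Existing data from sparsely labeled siblings are probably usable, since those animals inherited working GAL80, but repeat key comparisons with the clean stock because the genetic background has changed.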